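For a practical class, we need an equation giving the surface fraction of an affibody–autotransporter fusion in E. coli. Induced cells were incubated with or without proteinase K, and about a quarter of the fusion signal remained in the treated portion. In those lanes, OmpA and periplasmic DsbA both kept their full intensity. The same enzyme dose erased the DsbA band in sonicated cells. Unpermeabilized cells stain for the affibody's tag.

If exposed copies are fully digested, fusion retention F equals the internal fraction multiplied by its survival. That survival drops below one when a fusion makes the envelope leaky, which OmpA alone can miss. Here DsbA, a soluble periplasmic protein shown to be digestible, is completely retained in the same cells, so internal survival can be taken as one.

Hence F equals the internal fraction, and the ordinary equation holds: surface fraction = 1 − F. About three quarters of the cell-associated fusion is exposed, within the precision of blotting, and the staining supports that location.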